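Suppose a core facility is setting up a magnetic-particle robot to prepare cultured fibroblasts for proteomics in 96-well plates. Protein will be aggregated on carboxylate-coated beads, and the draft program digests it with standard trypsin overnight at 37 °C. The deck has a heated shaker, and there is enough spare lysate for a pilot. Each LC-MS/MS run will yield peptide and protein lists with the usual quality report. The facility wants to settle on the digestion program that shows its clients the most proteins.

The bead surface and the incubation temperature matter here. For cultured-cell protein aggregated on unmodified silica by butanol/acetonitrile, a rapid trypsin protocol at 60 °C identifies about 25–30% more proteins than standard trypsin overnight at room temperature. That advantage is known from one cell line, and it is not established on carboxylate beads or against a 37 °C digest. The facility should therefore compare the two before fixing its program.

1. Divide one lysate into replicates of equal protein input, and aggregate them all in the same way.
2. Digest half with the drafted overnight program.
3. Resuspend the others in the rapid enzyme supplier's digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, using 100 µL for 100 µg of protein.
4. Add heat-stable rapid trypsin at 1:25 enzyme:protein, and shake at 1,000 rpm and 60 °C for 60 minutes.
5. Recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.
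6. Analyze both sets with identical acquisition and search settings. Tabulate protein identifications, peptide identifications and sequence coverage for every replicate.

The rapid protocol must be tested whole. It differs from conventional digestion in enzyme, dose, buffer, temperature and time, and the cause of its advantage on silica is unknown. Turning up the heater under the existing program would not test it.

The scoring needs equal care. It is tempting to pick the program with fewer missed cleavages, but that figure describes only the peptides that were detected. It says nothing about proteins that never appeared. On silica, the room-temperature overnight digest has fewer missed cleavages and also finds fewer proteins, so this measure picks the wrong winner. Keep it secondary.

Program the robot for the rapid protocol if identifications and coverage improve beyond the scatter among replicates. Keep the overnight program if it is clearly deeper, and choose on time and cost if depth is similar.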